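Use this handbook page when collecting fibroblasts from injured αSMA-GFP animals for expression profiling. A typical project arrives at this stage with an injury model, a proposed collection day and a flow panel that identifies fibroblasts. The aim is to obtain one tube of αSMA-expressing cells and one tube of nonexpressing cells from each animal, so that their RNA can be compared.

1. Co-stain GFP and αSMA on the proposed day, because evidence on reporter timing is sparse and tissues may differ.
2. Count αSMA-positive cells among GFP-negative fibroblasts, because trustworthy positives do not guarantee trustworthy negatives. In early infarcts, expect most myofibroblasts to be dark.
3. If they exceed roughly 10% of that gate, sort fixed cells by αSMA antibody with RNA protection, or validate a later day. Regating cannot find cells without signal.
4. Test the negative tube for αSMA and Acta2 RNA, because hidden myofibroblasts weaken expression differences.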